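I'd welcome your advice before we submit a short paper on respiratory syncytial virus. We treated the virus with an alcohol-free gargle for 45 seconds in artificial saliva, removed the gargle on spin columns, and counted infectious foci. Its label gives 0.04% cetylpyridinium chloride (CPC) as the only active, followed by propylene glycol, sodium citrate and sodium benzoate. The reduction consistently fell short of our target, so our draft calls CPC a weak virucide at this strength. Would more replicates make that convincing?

More replicates would only sharpen your estimate for the gargle. Its benzoate can reduce CPC's activity, potentially by orders of magnitude in surviving virus, so CPC itself might meet your target.

Spend the next run on five liquids: the gargle, 0.04% CPC by itself, CPC with benzoate, CPC with citrate, and the base without CPC. Ask the manufacturer for the excipient levels, and hold pH, saliva and the 45 seconds constant. Check column recovery and cell toxicity for every liquid, then compute log10(control titer / treated titer) against column-processed controls.

The key question is whether benzoate lowers CPC's reduction by more than your usual scatter. If neither sample produces foci, dilute both or cut the exposure before ruling that out. Then see whether the recombined ingredients match the gargle. If they don't, look at the remaining components and assay its CPC.

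The benzoate evidence is slim and comes from a different virus, which makes this check worthwhile. If you must submit now, say that this formulation missed the target and that CPC alone is probably stronger.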